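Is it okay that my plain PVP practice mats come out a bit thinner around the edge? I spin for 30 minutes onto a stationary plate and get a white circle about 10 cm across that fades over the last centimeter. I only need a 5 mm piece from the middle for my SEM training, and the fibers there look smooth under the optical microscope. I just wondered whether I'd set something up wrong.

Yes, that's normal, and you haven't set anything up wrong. The whipping jet lands most often near the center of a stationary plate, so the mat naturally thins toward the edge. A 10 cm circle with smooth fibers in the middle is just what you want.

Cut your 5 mm piece from the center as planned. If you spun onto foil, leave the fibers on it and mount it on carbon tape. Keep it in a desiccator until your session, because PVP fibers can fuse in humid air, and ask your trainer about sputter coating to prevent charging.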